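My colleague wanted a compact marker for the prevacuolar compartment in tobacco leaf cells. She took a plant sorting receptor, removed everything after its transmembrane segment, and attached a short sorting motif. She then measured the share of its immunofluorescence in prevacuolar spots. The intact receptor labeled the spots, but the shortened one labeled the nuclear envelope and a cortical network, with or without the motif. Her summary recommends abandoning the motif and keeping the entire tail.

The recommendation is premature. That pattern suggests retention in the endoplasmic reticulum (ER), where the motif may have had no chance to act. Lysines and arginines on the cytoplasmic side help position a transmembrane helix, and removing the entire tail usually takes them too. The intact receptor cannot reveal whether she needs dozens of residues or just one.

She should check the native junction for a lost basic residue. If there is one, she should add it to both existing truncations, giving a set with neither addition, each alone, and both. Testing the residue alone is not enough, because exit may also require the motif. Rescue confined to the double addition would implicate the junction, and a neutral substitute would show whether spacing explains it.

She should keep a small tag at the luminal end and repeat her background-subtracted measurement beside intact, untargeted and ER-resident references. Leaving the ER does not by itself demonstrate correct sorting.

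Support for this control comes from one animal receptor, so it may not work in plants. Continued retention would send her to other folding or export defects.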